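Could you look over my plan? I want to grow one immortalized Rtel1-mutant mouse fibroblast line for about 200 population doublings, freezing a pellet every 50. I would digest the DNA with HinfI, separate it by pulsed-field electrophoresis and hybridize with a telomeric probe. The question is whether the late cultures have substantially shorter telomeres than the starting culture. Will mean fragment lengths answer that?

Yes, they will. The time to worry is when a mouse fragment length is taken as the length of the repeats themselves, especially to claim equality with human telomeres. In C57BL/6-derived fibroblasts, the HinfI mean can overshoot the sequenced median repeat length by around 10 kb, so such a claim calls for sequencing. You are comparing a line with its own earlier passages and looking for a large change, which a gel handles well.

Extract all the pellets by the same procedure, and confirm that the DNA is intact, since degradation can imitate shortening. Digest to completion and load equal amounts in passage order on one gel, with markers that bracket the smears. Calculate each lane's mean in the same way, then run a second gel to see that any decline clearly exceeds the variation between runs.

Report your values as terminal restriction fragment lengths. Go ahead with the gels, and if the smears move substantially and reproducibly downward with passage, conclude that the line's telomeres are shortening.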